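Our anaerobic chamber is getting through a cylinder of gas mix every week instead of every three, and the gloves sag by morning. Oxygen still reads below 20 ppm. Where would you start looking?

I would start with the gloves and cuffs, because this sounds like a leak and they take most of the wear. The low oxygen reading doesn't rule one out: positive pressure pushes gas outwards, and the catalyst removes the little oxygen that gets in.

Inflate the chamber until the gloves stand out, then go over the fingertips, the webs between the fingers, the cuffs and the sleeves with soapy water. A handheld combustible gas detector is quicker if you have one, since it picks up the hydrogen in the mix. Replace a damaged glove, plugging the port or following the manufacturer's changing procedure, and retape or reclamp loose cuffs.

Next, try the airlock. Clean both door gaskets, look for cracks or trapped debris, and check the latches. Pull a partial vacuum and see whether it holds for ten minutes. If the gloves shrink during evacuation, the inner door is leaking. After that, check cable ports, the large entry port and any relief valve or bubbler, which may need topping up. On a vinyl chamber, inspect the seams and the floor under equipment, and mend small holes with a vinyl repair patch.

Test the supply as well, particularly if this began after a cylinder change. Close the cylinder with the line pressurised and the chamber inlet shut, and watch the gauge for half an hour. A fall means a leak at the regulator or tubing. Make sure, too, that nobody has switched the airlock's nitrogen purges over to mix, although that alone wouldn't explain the sagging.

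To confirm a repair, inflate the chamber, turn off the gas, mark the glove height and leave it overnight, with sensitive cultures in jars. A slight droop from cooling is normal. If it still collapses, cap the glove ports and repeat to narrow it down before calling for service. Until then, keep the room ventilated and flames away, and check that hydrogen stays in your normal range.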